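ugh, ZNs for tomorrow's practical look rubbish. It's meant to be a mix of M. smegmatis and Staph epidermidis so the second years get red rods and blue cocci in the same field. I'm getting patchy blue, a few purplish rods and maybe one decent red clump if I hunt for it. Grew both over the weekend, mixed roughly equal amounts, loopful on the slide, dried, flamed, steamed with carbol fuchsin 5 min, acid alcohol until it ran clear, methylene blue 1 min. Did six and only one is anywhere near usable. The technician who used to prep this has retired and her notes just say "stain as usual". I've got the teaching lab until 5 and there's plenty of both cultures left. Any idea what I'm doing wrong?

You're most likely over-decolourising. M. smegmatis is much less firmly acid-fast than TB, so acid alcohol "until it runs clear" can strip it, leaving purplish rods and red only inside clumps. Try a timed 10 seconds, then rinse immediately with water. If yours is the usual 3% HCl, 1% will be more forgiving.

The next suspect is clumping, which would explain the hunting. Vortex the smegmatis with a few glass beads in water or saline, with about 0.05% Tween 80 if you have it. Let the big lumps settle for five minutes and use the cloudy upper layer. Start with three parts of that to one part faintly cloudy staph, which otherwise takes over. The patchy blue could also be thick smears lifting, so spread thinly on alcohol-cleaned slides and dry completely before flaming.

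To sort it out in one run, make four mixed smears and one of each organism alone. Steam with filtered carbol fuchsin for five minutes, keeping them wet, then cool and rinse. Decolourise the mixtures for 5, 10, 20 and 30 seconds and the pure smears for 10, then counterstain for just 30 seconds. Pick the shortest time that gives red rods and properly blue cocci. If the pure smegmatis is red but scarce in the mixture, add more. If there are bare patches, use coated slides or a little serum to hold it on.

If the rods are pale even at five seconds, try fresh carbol fuchsin and decolourise with 1% aqueous sulphuric acid for a minute or two, checking that the staph still loses its red. Young smegmatis can also stain unevenly, so use an older plate or slope if there's one around.

Once it works, fix the class slides today from the same suspension and put the exact timing on the handout. Keep your best few stained slides as demonstrations, so everyone sees the result whatever happens to their own.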